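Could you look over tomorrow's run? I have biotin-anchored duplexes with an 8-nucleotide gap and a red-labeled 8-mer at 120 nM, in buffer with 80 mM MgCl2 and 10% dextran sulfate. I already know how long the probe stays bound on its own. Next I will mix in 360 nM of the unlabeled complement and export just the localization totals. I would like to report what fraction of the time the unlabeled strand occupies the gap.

Measure dwell time again with the unlabeled strand present. At your concentration it may markedly shorten each stay, even without a toehold, so reading lost localizations as occupancy would overstate blocking. Keep the full traces at 0, 120, 360 and 600 nM, and repeat with a single-mismatch strand. Extract mean dwell and event frequency separately, since your totals reflect their product, and use faster frames to catch brief stays. Expect dwell and totals to fall together. Other groups have had mixed results, so check, and assume blocking alone only if dwell stays level.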